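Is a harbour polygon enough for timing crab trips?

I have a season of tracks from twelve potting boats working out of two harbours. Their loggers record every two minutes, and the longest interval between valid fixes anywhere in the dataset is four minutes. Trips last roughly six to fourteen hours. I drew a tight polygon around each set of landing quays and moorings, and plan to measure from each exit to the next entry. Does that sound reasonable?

Yes, go ahead with the polygons.

That rule gets into trouble when a unit stops reporting around a harbour visit. If the whole visit goes unrecorded, two trips become one, and if only part is missed, time alongside can be counted as time at sea. People with such data have to infer the calls from distance, speed and gap length, and then check them against landings.

Your longest interval is four minutes, though. A boat cannot come in, unload and leave in that time, so every landing will have fixes inside a polygon. There are no hidden calls to reconstruct.

Remove any positions implying impossible speeds, sort by boat and time, and label each fix as inside or outside. Start a trip at the first outside fix and end it at the next inside one. Discard fragments of about four records or fewer, which usually come from a boat hovering at the edge. Because your polygons hug the quays, travel from boundary to berth is negligible, and each endpoint should be good to a few minutes.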